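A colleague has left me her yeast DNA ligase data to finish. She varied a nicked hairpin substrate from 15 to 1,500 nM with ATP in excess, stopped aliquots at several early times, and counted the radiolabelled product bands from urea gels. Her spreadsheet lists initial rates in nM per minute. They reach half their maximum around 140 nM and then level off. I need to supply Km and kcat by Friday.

Do I trust the micromolar points? I would hesitate if the rates came from a molecular beacon brightening in solution, since that signal can lag above a few hundred nanomolar and make ligation look slower than it is. Her rates come from counting separated radioactive product, though, so there is no beacon response to be delayed.

The high concentrations are therefore useful, because they pin down the plateau. I'll fit the entire range to v = Vmax[S]/(Km + [S]), look over the residuals as usual, and divide Vmax by her enzyme concentration for kcat.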